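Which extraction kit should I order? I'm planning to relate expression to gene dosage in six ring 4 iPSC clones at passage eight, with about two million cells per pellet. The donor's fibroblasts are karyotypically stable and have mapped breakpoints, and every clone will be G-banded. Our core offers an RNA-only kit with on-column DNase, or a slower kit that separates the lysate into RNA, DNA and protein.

Best answer: Think about where your two variables come from. Expression will be measured in the harvested cells, but dosage would be taken from their distant ancestors. That pairing fails whenever the inherited thing is liable to change, because each lineage can wander from the record in its own way.

A ring is liable to change, probably because sister chromatid exchange creates tangled or dicentric rings that break. New losses would leave your labels up to one copy too high, potentially over most of chromosome 4. Duplications would leave them too low. You would end up blaming gene regulation for differences in DNA content, and the first kit would have destroyed the evidence.

Order the second. Stable fibroblasts don't guarantee stable iPSCs, and a ring in every banded spread doesn't mean an intact ring, so copy number has to be measured in every clone at passage eight. Put each DNA fraction on a copy-number array with SNP probes. Mean copy number is 2 × 2^L for log2 ratio L, so a calibrated value of −0.42 means about 1.5 copies, or a one-copy loss in half the cells. Check heterozygosity for replacement of the ring by a duplicated normal homologue, and use the unrounded copy numbers in your model.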